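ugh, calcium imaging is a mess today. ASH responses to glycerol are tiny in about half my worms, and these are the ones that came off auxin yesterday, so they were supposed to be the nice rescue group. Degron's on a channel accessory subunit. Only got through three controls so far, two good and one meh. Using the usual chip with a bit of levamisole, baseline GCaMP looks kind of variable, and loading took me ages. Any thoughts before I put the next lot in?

My first suspect is the slow loading, with incomplete rescue a close second. Three controls can't separate them, so run a couple of never-treated worms next, loaded quickly, before spending more of the washout group.

1. Long loading and levamisole exposure can leave worms stressed, with a high baseline that shrinks ΔF/F. Check whether the weak ones were the slowest to load or the brightest at rest. Keep the next lot on food until needed, expose them to levamisole one at a time, and replace any that take more than a few minutes to get in.
2. The glycerol may not be reaching every nose. Check for bubbles, debris and worms sitting too far back, and confirm switching with dye, since glycerol's viscosity can shift the streams. Fresh 1 M glycerol is a good strong test stimulus.
3. One day may not be enough for rescue. The subunit has to be remade and trafficked, and residual auxin delays that. Move some worms to fresh auxin-free plates now for 48 and 72 hours, with age-matched controls. If the subunit has a fluorescent tag, check whether it's back.
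4. ASH responds to blue light itself, which can inflate the baseline. Use low power and give every worm the same minute or two of illumination before stimulating.

If the fresh controls are patchy too, fix the prep first, starting with the flow and then trying without levamisole if the chip holds them still enough. If they're solid, alternate controls and washout worms, aiming for about ten each, plus a few still on auxin if you have them. Weak responses confined to cleanly loaded washout worms would point to incomplete recovery.

Note loading time and raw baseline for each worm, and exclude only on technical criteria set now, such as nose position or movement. Keep the small responders that pass, because they may be your real 24 hour result.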